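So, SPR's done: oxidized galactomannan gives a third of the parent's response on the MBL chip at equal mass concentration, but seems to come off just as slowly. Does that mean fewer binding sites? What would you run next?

Possibly, but response alone can't tell you. My best bet is that oxidation has left fewer chains able to bind well, while those that do still attach at several points and leave slowly. Avidity and rebinding can make quite different polymers look equally slow to dissociate.

SPR also measures mass, so shorter chains could give less signal at the same occupancy. A carboxymethyl dextran surface can also repel an acidic polymer, slowing its arrival without much changing its departure.

I'd run these next, in order:

- Run both polymers in a threefold series, roughly 0.1 to 100 µg/mL, with long injections, 5 mM calcium and EDTA regeneration. Reaching the same plateau at higher concentration suggests a smaller active fraction or slower association. A lower plateau suggests less mass packed onto the surface.
- Repeat an unsaturated concentration of each at 30 and 100 mM calcium, in matched running buffer. The usual 5 mM can understate human MBL's binding to carboxylated mannan, and galactomannan may behave similarly. If the gap narrows, compare them where it levels off.
- Compare sizes by SEC-MALS, since oxidation can cleave the backbone, and check that the weighed mass isn't inflated by salt and water.
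- Repeat one concentration at 150 and 300 mM NaCl. If the gap narrows, charge is contributing. Include 225 mM with 5 mM calcium, matching the 30 mM calcium run's ionic strength, to separate screening from a specific calcium effect.
- Premix MBL with each polymer and inject over immobilized mannan. The IC50 values compare binding in solution without the mass bias.

Avoid quoting a KD from a 1:1 fit to these multivalent curves. If you need an actual site count, try ITC, provided you can spare the protein.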